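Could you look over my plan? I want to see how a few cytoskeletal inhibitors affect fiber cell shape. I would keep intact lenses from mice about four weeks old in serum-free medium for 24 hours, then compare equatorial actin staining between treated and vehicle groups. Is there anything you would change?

Your images will record a day's response to the medium as well as to the inhibitor. Without serum, equatorial fibers lose their hexagonal bases and sprout extra protrusions, so your vehicle lenses would not represent normal shape.

Put 1 ng/mL FGF2 in both treated and vehicle cultures, using M199 with 0.1% BSA. This holds the youngest fibers close to normal. Avoid the explant dose of about 100 ng/mL, as tips already pack more tightly at 5–25 ng/mL.

Even the low dose suppresses the protrusions that slightly older fibers ought to have. For any inhibitor you think might reduce protrusions, add treated and vehicle groups without FGF2 so the effect can show. Keep each drug below its toxic concentration and match its solvent.

Stain freshly fixed lenses with phalloidin in the same batch. Look for smooth hexagons at the fulcrum and posterior lamellipodia in fibers that have just detached. If your controls keep their hexagons, proceed. If they are spiky, first try new FGF2 stock or a higher dose. If they lack lamellipodia that you need, try less.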